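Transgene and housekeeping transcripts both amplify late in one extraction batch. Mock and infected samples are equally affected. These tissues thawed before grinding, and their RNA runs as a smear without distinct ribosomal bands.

The RNA is degraded, almost certainly because RNases got to work when the tissue thawed. That explains both the smear and the late amplification across genes and treatments.

Re-extract from tissue that stayed frozen, or repeat the harvest. Don't rely on housekeeping normalisation to rescue this batch, because transcripts degrade unevenly.

Snap freeze in liquid nitrogen, store at minus 80, and prechill the tubes, mortar or mill blocks. Handle a few samples at a time and get lysis buffer onto the powder while it is still frozen. Splitting each harvest between two tubes gives you a backup.

Check for two sharp major ribosomal bands before making cDNA, bearing in mind that extra chloroplast bands are normal in leaves. If properly frozen tissue also smears, replace the water, extraction reagents and gel buffer.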